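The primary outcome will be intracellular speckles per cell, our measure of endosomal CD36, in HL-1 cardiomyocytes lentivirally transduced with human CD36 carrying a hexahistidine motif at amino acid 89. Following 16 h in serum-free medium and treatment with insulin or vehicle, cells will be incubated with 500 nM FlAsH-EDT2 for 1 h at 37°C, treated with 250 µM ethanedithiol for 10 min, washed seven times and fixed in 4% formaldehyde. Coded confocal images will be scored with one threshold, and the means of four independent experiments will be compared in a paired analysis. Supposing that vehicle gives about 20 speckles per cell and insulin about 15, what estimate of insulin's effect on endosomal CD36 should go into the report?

Reading the fall from 20 to 15 as a 25% loss of endosomal CD36 requires the dye to recognise your construct. FlAsH binds a tetracysteine motif, typically CCPGCC, through arsenic-thiol bonds. It does not recognise hexahistidine, so the CD36 you describe has no specific binding site.

The speckles would instead come from dye bound to endogenous cysteine-rich proteins or lodged in cell compartments. The ethanedithiol wash reduces this background but cannot create specific signal. Nor does the background cancel between treatments, because it is essentially the whole measurement, and insulin could itself alter membrane traffic, dye retention or how many spots cross your threshold. Untransduced cells would probably show similar speckles.

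No estimate of insulin's effect on endosomal CD36 should go into the report. At most, you have about five fewer nonspecific FlAsH speckles per cell. Check the construct sequence in case the tag was misdescribed. If it is hexahistidine, use anti-His or human-specific anti-CD36 staining with an endosomal marker, distinguishing surface from internal signal and including untransduced controls. A tetracysteine replacement would need validation, since residue 89 lies in the extracellular or luminal domain, where cysteines tend to oxidise and stop binding FlAsH.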